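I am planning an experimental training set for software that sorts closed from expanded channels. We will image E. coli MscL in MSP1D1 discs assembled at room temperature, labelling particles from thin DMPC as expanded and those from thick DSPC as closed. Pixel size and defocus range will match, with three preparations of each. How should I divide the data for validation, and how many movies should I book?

Both decisions depend on labels that you are deducing from the ordinary thickness of each lipid. That number describes a broad membrane free to relax. Restrict a few molecules to a set area and they may arrange themselves quite differently, so the recipe no longer tells you the state of the embedded protein.

For MscL in this scaffold, the outcome runs against the thickness argument. DMPC leaves it closed, while classifiable particles in DSPC are mainly flattened and expanded, possibly because the discs hold too little lipid and are under tension. Your software would learn the names in reverse. No validation split would expose this, since the held-out labels would be reversed too.

Make DSPC, assembled far below its melting temperature as you intend, the candidate source of expanded particles. Put a DEER screen ahead of the booking, using spin labels on a moving helix. Across preparations, DSPC should show less overlap with the simulated closed distribution, and a greater earth mover's distance from it, than DMPC. Then allow around 20,000 movies for DSPC, since its heterogeneity can leave fewer than one final particle per movie. Assign labels from flattening and pore width after classification without symmetry, and hold out one whole preparation of each lipid for validation.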